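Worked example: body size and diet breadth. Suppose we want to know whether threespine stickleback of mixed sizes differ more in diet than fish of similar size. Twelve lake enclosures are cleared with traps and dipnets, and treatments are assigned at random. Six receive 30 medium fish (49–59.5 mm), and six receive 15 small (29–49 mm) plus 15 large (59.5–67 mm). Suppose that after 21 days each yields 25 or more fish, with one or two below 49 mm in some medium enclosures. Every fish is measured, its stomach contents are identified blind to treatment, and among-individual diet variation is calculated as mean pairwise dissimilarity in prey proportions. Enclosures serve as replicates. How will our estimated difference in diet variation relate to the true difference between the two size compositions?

Let's follow the diet variation from the fish we stock to the number we calculate. We start with 30 per enclosure and recover at least 25, so at most about a sixth are left behind. Even if all five losses came from one size class, a mixed enclosure would still hold ten of one and fifteen of the other, preserving the contrast.

We also gain a few fish. Those below 49 mm could be residents that escaped clearing, or borderline fish measured slightly differently. Could they make the medium enclosures look varied enough to hide the effect? Among 27 fish we have 351 pairs. One stray enters 26 of them, about 7%, and two enter 51, about 15%. If half the medium enclosures are affected, that is roughly 5% of pairs across the treatment. In mixed enclosures, about half of all pairs set small against large, a wider size gap than stray against medium. So we might lose roughly a tenth of the difference at the outside, and probably less. To erase it, these few fish would need extraordinarily distinct diets.

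Next, prey become stomach contents, and digestion removes earlier meals. Each stomach is a small sample, so even fish with identical preferences look somewhat different. That raises dissimilarity in both treatments and can compress the gap. To create a false difference, it would need to be unequal, for example through much sparser stomachs in one size class. Nothing here indicates that, and our prey counts let us check it. Finally, blind identification and one mean per enclosure carry the contrast through without favouring either treatment.

We should therefore expect our estimate to track the true difference in direction and approximate size, with sampling error and perhaps slight shrinkage. We can recalculate without the undersized fish as a check, but they are unlikely to change the conclusion.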